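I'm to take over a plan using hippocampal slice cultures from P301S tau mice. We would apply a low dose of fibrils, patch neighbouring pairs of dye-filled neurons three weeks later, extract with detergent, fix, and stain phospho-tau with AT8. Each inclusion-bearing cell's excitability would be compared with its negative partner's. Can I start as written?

Variation between slices is the obvious worry, but each pair shares a slice. What bothers me more is that the controls earn their label after an extraction. Such steps spare what is firmly anchored and lose the rest, so a blank may be manufactured. I remember that pulldowns of a myosin motor can miss calmodulin, a real partner, probably because it slips off during washing while a tighter partner stays.

My inclusions would stay, and diffuse or punctate tau might slip away. If the partner cells are also impaired, I'll underestimate the effect. Extraction can hide widespread seed-induced AT8 staining in cultured P301S neurons, but reports are mixed, and slices can show diffuse phospho-tau without seeding. So far I have only a suspicion.

I'll begin with seeded and unseeded slices, fixed in 4% paraformaldehyde, permeabilised only afterwards and imaged identically. If AT8 separates them, I'll abandon extraction for recorded slices and score inclusions, early pathology and apparently unaffected cells, blind to the recordings. If it's high in both, I'll attempt no early category and call inclusions with MC1 or pFTAA, or with extraction only after mapping the recorded cells, since detergent can release their dye. On either route, I'll also patch unseeded P301S slices to see whether my negative partners really behave like them.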